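A treatment can change a measurement by acting on the steps that produce it, whatever happens to the process under study.

Drug screens against dormant malaria parasites count those left in cultured liver cells. Damaged parasites stay countable until cleared, and at doses that harm the host, counts often rebound, possibly because clearance needs healthy cells. A useful drug then looks inactive.

In developing fly wings, excess growth signalling lowers two standard indicators of the gene regulator Yorkie, although Yorkie's own activity is not detectably reduced. A cell-death response may lower both. In each case, the intervention seems to reach the indicator by a second route.

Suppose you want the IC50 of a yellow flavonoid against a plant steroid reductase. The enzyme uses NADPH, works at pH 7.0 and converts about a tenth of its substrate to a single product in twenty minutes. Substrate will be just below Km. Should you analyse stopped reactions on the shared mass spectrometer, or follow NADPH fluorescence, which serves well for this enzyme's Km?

Here, too, a second route is open. Yellow flavonoids commonly absorb the near-ultraviolet light that excites NADPH, so fluorescence, like the parasite count, could respond to dose independently of the target. The analogy cannot tell us the direction of the error. With the slow human reductase AKR1C3 and the fluorescence-dimming drug indomethacin, it runs both ways, and enzyme-free blanks can fade faster than reactions. For your enzyme, that is grounds for suspecting a false potency.

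Choose the mass spectrometer. A good Km does not validate fluorescence for inhibition, and recalibration merely rescales a negative rate. Stop all reactions with cold acetonitrile at one time within the linear phase, add an internal standard, separate product from substrate by chromatography and quantify it against authentic product. Before using fluorescence for later runs, record it in a pilot and measure product from the same wells. Inhibited slopes should clearly exceed matched blanks, and the two readouts should agree.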